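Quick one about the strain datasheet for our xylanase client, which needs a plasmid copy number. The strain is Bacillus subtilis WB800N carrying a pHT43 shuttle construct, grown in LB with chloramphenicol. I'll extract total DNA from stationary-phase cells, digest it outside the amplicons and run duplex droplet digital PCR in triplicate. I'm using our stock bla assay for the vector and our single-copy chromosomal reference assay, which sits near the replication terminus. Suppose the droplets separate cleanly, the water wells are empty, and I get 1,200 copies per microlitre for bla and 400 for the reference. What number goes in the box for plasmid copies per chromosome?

The ratio of the two concentrations is 1,200 divided by 400, or 3.0 bla copies per reference copy. Converting that to plasmids per chromosome requires that both templates are counted fairly and that each assay sees only its intended molecule.

Ongoing replication would inflate a reference near the origin, but a terminus marker in stationary cells avoids this. Digestion separates plasmid multimers into independently partitioning targets, and total DNA extraction avoids the selectivity of a plasmid preparation. At about one bla copy per droplet, Poisson correction is comfortable. Empty water wells exclude meaningful bla contamination of the reagents.

The remaining assumption is that every bla copy belongs to pHT43. Wild-type B. subtilis lacks this E. coli marker, and its own beta-lactamase genes are too different to amplify. WB800N, however, is the product of eight protease knockouts and a further marker disruption. Such changes are commonly delivered on E. coli vectors carrying bla. A clean double crossover discards the backbone, whereas a single crossover, or a cassette containing vector sequence, can leave it behind. Because bla is not used for selection in Bacillus, its absence from the listed genotype offers little reassurance.

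A retained copy is unproven, but it would matter. It would supply 400 of the 1,200 copies per microlitre, leaving two plasmids per chromosome, with equally clean droplets and equally tight triplicates. Both two and three are believable for this low-copy vector, so plausibility cannot separate them. The host's own signal must be measured.

Run the same duplex on plasmid-free WB800N before filling the box, and enter 3.0 minus that host's bla-to-reference ratio. Chromosomal bla is a real but unconfirmed risk, and a single copy would make the entry 2.0. The subtraction is reliable, but the present data establish only three bla copies per chromosome.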